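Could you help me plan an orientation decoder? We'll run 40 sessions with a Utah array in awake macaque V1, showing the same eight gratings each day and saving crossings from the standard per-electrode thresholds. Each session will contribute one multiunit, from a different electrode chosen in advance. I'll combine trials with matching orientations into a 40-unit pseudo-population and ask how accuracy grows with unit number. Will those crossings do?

Yes, they will. Extra processing is needed when you interpret correlations between simultaneously recorded channels. On V1 Utah arrays, many unwhitened crossings fall within ±0.5 ms of each other on separate electrodes, and count correlations are broadly higher, so that analysis calls for whitening the voltages before detection.

Your units each come from a different session. No two can share a voltage event, whatever its origin, so proceed normally.

1. Count each unit's crossings in the same response window.
2. Split its trials into training and test sets, and standardize using the training trials alone.
3. Within each set, build population vectors by drawing one trial of the same orientation from every unit.
4. Train a regularized linear classifier and score the held-out vectors. With eight balanced orientations, chance is 12.5%.
5. Repeat over random splits and subsets of units to trace accuracy against population size.

Describe the curve as pseudo-population performance, since the construction leaves out trial-by-trial correlations, and build it from the standard crossings as planned.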